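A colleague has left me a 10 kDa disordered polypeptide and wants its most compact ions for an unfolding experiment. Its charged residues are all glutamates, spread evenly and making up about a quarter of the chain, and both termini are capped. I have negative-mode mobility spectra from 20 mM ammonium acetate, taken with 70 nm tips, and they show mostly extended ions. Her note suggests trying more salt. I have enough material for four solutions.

A hasty verdict of "disordered, so keep the salt low" would get the direction wrong and could leave me with the most swollen chains. That rule applies when positive and negative regions pull a chain together. Raising ionic strength then screens their attraction, giving more extended, highly charged ions despite any sodium adducts.

This chain has only glutamates and capped ends, so it has no positive region to attract them. Its charges repel one another. Screening should relieve that repulsion and, if anything, let it contract. Her suggestion is sensible.

I will go ahead with an ordinary salt series: 20, 100 and 200 mM ammonium acetate, then 100 mM with 25 mM NaCl. Tip size and gentle source settings will stay the same throughout. I cannot predict how much contraction will survive spraying, so I will record all charge states and compare their intensity-weighted cross-section distributions in repeat runs. Whichever solution gives the strongest low-charge ion with compact mobility will be the one I use.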